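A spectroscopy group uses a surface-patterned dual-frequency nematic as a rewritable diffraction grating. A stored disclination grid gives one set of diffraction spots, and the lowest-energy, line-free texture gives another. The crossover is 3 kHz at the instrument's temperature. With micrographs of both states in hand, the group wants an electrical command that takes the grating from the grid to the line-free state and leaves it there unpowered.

A grid that vanishes under voltage can partly return without it.

**Why is a low-frequency pulse unreliable?** It reorients the bulk without necessarily overcoming the barrier between textures.

**What command should the group use?** Ramp from about 9 kHz to 1 kHz near 8 Vrms over tens of seconds, letting fluctuations around crossover disrupt the lines. Hold at 1 kHz until mostly upright and line-free, then switch off.

**How should they confirm erasure?** Failure rates are unknown, so they should cycle repeatedly and inspect the relaxed grating for grid patches, including without polarizers.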